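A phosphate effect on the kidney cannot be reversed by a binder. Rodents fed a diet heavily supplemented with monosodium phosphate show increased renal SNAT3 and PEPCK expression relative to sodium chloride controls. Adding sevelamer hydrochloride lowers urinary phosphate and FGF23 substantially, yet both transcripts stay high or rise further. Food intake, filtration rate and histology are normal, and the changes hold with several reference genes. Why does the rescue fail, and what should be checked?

The transcripts are probably responding to acid, which this binder does not remove. SNAT3 and PEPCK support renal ammoniagenesis and are classically induced by acidosis. Monosodium phosphate supplies an acid load that sodium chloride does not match, and sevelamer hydrochloride releases chloride in exchange for phosphate, bicarbonate and bile acids, so it can sustain or worsen that load. The fall in urinary phosphate and FGF23 shows that binding worked.

The salt's acidity does not matter equally in every setup, so check blood pH, bicarbonate and chloride, plus urinary ammonium, citrate and pH, in all groups. Expect high ammonium and low citrate in both phosphate groups, with higher chloride on sevelamer. Normal bicarbonate would not exclude this, because the kidney may be compensating. Measure potassium too, since depletion induces the same pathway.

The decisive experiment is to feed the same phosphorus as a roughly 4:1 molar mixture of disodium and monosodium phosphate, with sodium rematched, for about a week. Match its pH to the control diet in identically prepared water slurries, and repeat the blood and urine checks, since equal food pH does not guarantee equal acid load. If both transcripts normalise while FGF23 stays high, acid was the driver. Adding sodium bicarbonate to the existing diet tests the same idea.

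For the rescue, use sevelamer carbonate and include a binder-only group, remembering that it supplies alkali and so cannot alone prove phosphate dependence. Consider a direct phosphate effect only if induction persists on the neutral diet with ammonium and bicarbonate at control levels.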